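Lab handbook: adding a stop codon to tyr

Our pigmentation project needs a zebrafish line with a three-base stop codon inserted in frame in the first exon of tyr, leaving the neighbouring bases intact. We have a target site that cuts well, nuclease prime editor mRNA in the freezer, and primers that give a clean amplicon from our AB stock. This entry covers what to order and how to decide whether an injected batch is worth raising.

1. **Order a pegRNA with a short homology arm.** This choice matters most. The editor cuts both strands, so an armless springRNA looks sufficient, but end joining often spoils the second junction. An arm gives several times more exact insertions, probably by annealing across that junction.

2. **Build the extension in the correct order.** Follow the scaffold with about 13 nt of homology template, the reverse complement of the stop codon, and a primer-binding site of 10–13 nt. Reverse-complement the PAM-containing strand just downstream of the cut for the homology template, and just upstream for the binding site. Start short, since longer extensions can lower yield.

3. **Do not count on an abasic spacer for extra alleles.** It reduces scaffold read-through, but embryos show no detectable conversion of those products into exact insertions, unlike cultured human cells. Assume the same yield with or without it.

4. **Inject end-protected synthetic guide and editor mRNA at the one-cell stage, then incubate at 32°C.** End protection limits degradation. For three bases, mRNA yields about as much as ribonucleoprotein with fewer indels. Try ribonucleoprotein first if you adapt this entry for longer inserts.

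5. **Sequence about ten embryos separately for each design.** These rules rest on few loci, and a small spacer benefit remains possible, so check them at our site.

6. **Sort the reads into exact, imprecise-insertion, indel-only and unedited classes.** A stop codon accompanied by scaffold bases is imprecise. Divide exact reads by all reads for yield, and by all edited reads for precision.

7. **Choose the guide and the number of larvae by yield.** Precision climbs whenever faulty edits disappear, even if the desired allele is no more common.

8. **Outcross the adults and sequence their progeny.** Embryo reads do not establish transmission, and pale fish can result from indels too.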